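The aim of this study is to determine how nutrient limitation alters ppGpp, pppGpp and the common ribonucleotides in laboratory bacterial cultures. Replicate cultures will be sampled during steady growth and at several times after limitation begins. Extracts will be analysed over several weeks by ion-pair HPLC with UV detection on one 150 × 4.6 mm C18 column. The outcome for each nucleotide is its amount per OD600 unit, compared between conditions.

**Column maintenance.** Remaining column life will not be accepted as evidence of valid ppGpp measurement. A column that serves for about 250 injections can split this peak within 30–50, leaving a broad portion that routine integration overlooks. Divalent metal accumulation is the presumed cause, and solvent cleaning is largely ineffective against it.

We will therefore select a column stable at pH 8 and treat it every 20–25 injections. The sequence will be 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and an immediate 30 mL of 5% acetonitrile to avoid precipitating EDTA. The standard organic wash will follow, and ion-pair reagent will be reloaded until retention is constant.

**Monitoring.** Evidence on onset is limited, and this schedule is provisional. A ppGpp standard will be assessed for area, width and symmetry at installation and after each ten injections, regardless of ATP and GTP quality. Deformation will trigger washing, reanalysis of affected samples and a shorter interval. If it persists, we will examine the column for damage.

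**Choice of separation.** Maintenance cannot ensure that basal ppGpp or any pppGpp will be visible. Before the main series, extracts will be spiked at anticipated concentrations. Should quantification fail, C18 will be reserved for housekeeping nucleotides, and both signalling nucleotides will be measured on a 5 µm strong anion-exchange column of 150 × 4.6 mm. Elution will be isocratic, using 0.36 M ammonium phosphate at pH 3.4 with 2.5% acetonitrile, at 1.5 mL/min and 252 nm. Spikes every 10–20 runs will track shortening retention. Basal samples will contain approximately five OD600 units.

**Sampling and calculation.** Cells will be collected by fast filtration into cold acetic acid, as centrifugation disturbs the pools. Parallel frozen samples will receive standards before extraction. Recovery will be defined as (spiked area − unspiked area) / pure standard area. Because ppGpp losses can considerably exceed ATP losses, every nucleotide will be divided by its individual recovery before conditions are compared.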